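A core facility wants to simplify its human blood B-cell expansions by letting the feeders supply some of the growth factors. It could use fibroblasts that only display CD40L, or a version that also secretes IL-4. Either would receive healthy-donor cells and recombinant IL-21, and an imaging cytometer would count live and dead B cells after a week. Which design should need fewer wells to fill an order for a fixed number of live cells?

Start from what the instrument sees. A well seeded with N B cells ends with L live and D dead ones. Viability is L/(L + D), and expansion is E = L/N. An order for T live cells therefore takes W = T/(N × E) wells.

Now let r be the live yield with IL-4 divided by the yield without it. If E is the expansion without IL-4, the secreting design needs T/(N × E × r) wells, or W/r. It saves work only if r exceeds one.

It is natural to assume that an extra cytokine achieves that. For human blood B cells on CD40L fibroblasts with IL-21, however, r is below one. IL-4 reduces yield and viability whether it is pipetted in or made by the feeders. Secreting feeders can cut yield by more than half, and when r is below 0.5 the number of wells more than doubles. What IL-4 buys is IgE, which contributes nothing to T.

The facility should choose the CD40L-only line, seed about 4,000 feeders per well in 96-well plates, and add 1,000 B cells with 10 ng/mL IL-21 the next day, renewing half the medium with IL-21 on days 3 and 5.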